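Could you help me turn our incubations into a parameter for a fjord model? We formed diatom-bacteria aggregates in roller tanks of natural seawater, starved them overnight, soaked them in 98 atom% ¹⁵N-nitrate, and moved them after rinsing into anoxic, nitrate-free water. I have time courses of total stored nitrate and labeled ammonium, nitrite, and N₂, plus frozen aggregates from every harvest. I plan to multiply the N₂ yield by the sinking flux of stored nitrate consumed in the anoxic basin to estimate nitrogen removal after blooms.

Your removal estimate depends directly on how much of the aggregates' store was labeled, so establish that first. Diatoms can keep seawater nitrate through a night of starvation and any amount of rinsing. Dividing labeled gas by total nitrate loss omits the nitrogen from that older supply. With a store that is one-half to one-third labeled, your model would remove two to three times too little nitrogen by this route.

1. **Recover the starting store.** Use three or more replicates per batch, frozen when incubation began. Release their nitrate through several freeze-thaw rounds, and account for nitrate in the water they carried.

2. **Measure its composition.** Assay total nitrate in one aliquot. Strip nitrite from a second, apply cadmium reduction followed by sulfamic acid, and measure the resulting N₂ by isotope ratio mass spectrometry. The ratio of ¹⁵N-nitrate to total nitrate is f.

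3. **Recalculate the parameter.** The N₂ yield is the increase in (excess ²⁹N₂ + 2 × excess ³⁰N₂) / (f × total stored nitrate used). Put the excess ¹⁵N gained in ammonium and nitrite over that same denominator.

4. **Test the budget.** Combine all three yields before giving the model a leakage or assimilation term. With bacteria present, substantial nitrite and gas production can be real, but each must come from direct measurement. Never assign the remainder to N₂. The sum should not significantly exceed one, and product formation should coincide with depletion.

5. **Confirm that f held steady.** Unless you can exclude uptake of external nitrate, repeat the isotope assay on later harvests.

6. **Scale up.** Multiply the corrected N₂ yield by your flux, carrying the uncertainty in f into the final interval.

If the starting aggregates cannot be analyzed, run the model with f = 0.98 as a minimum-removal case and add scenarios with lower labeling. Too little is known about enrichment in aggregates to justify borrowing a single value.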